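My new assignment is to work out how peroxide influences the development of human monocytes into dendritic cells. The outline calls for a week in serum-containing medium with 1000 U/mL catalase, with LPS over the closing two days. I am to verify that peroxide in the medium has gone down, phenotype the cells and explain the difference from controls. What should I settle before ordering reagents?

The medium check will tell me that the enzyme worked, but I can't extend it to the cells. With this regimen the medium loses about a third of its H₂O₂, while the oxidant signal in the cells gains about 60%.

My money is on the cells making more oxidant. As for why they would, I have only two hunches. Maybe they are making up for peroxide drained away outside, or maybe catalase, or something else in the bottle, nudges them toward a macrophage-like state.

I do know that their internal oxidants help keep CD86 low and LDL uptake high. So each donor gets six conditions: catalase or none, crossed with vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium. On day 7 I'll take Amplex, CellROX, phenotype and viability from the same cultures. If a drug dims CellROX and pushes the phenotype back in healthy cells, I'll call intracellular oxidants a contributor.

I also want inactivated catalase, 250 U/mL glutathione peroxidase and an endotoxin assay for specificity. All of it goes on the first order.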